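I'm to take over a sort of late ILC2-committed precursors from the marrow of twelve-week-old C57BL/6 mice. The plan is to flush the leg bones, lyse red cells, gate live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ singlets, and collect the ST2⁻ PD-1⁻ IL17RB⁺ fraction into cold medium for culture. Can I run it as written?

One condition here describes progenitors in their best-known form, and it acts before my own stage's markers get a hearing. Compulsory tests of that sort lose whichever true cases are atypical. It happens with membrane complexes, when every subunit is required to pull down the protein that first captured it. Real members fail, possibly because their tags are buried, and get struck off.

My compulsory test is α4β7. It is high on uncommitted progenitors, drops as IL17RB comes up, and stays low as PD-1 goes. I would collect hardly any late precursors, and might blame the marrow preparation.

So I'll rewrite the plan to record α4β7 without gating on it. From Lin⁻ CD127⁺ CD135⁻ cells I'll take ST2⁻ IL18Rα⁺, then PD-1⁻ IL17RB⁺, with fluorescence-minus-one controls. IL18Rα belongs on the positive side because it outlasts commitment and is lost only once ST2 is present. To check identity, I'll give the cells five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF, expecting mostly CD25⁺ ICOS-high progeny.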